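"No PCR product, so no trapped gene" can be a mistaken reading. A gene trap joins a host transcript to a fluorescent reporter, but splicing sometimes skips ahead, discarding the stretch that the primers target. The cells still glow, and the transcript is best sought within the reporter itself. Failure to find one landmark need not mean that the whole molecule is gone.

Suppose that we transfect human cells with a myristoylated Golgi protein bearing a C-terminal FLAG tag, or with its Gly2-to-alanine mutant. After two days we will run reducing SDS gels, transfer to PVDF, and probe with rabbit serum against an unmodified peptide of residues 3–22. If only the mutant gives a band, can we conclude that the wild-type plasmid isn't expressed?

Once more, everything rests on one landmark in a region that the cell processes, so a processed molecule could be scored as absent.

| Part | Gene trap | Blot |
|---|---|---|
| Detector | Primer | Peptide serum |
| Processing | Unexpected splice | Myristate on Gly2 |
| False verdict | Nothing trapped | Nothing expressed |
| Safer landmark | Reporter | FLAG |

The match is imperfect, because all twenty target residues remain in the protein. Even so, this kind of serum can be virtually blind to the myristoylated form on a denaturing blot, possibly because the lipid masks a dominant epitope. With only one serum as precedent, treat that as a possibility to test.

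Before remaking the plasmid, probe a dilution series of each lysate with both serum and anti-FLAG, and check modification by tritiated myristate labelling. A strong wild-type FLAG band with little serum signal points to masking. Suspect poor expression only if FLAG is weak as well.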